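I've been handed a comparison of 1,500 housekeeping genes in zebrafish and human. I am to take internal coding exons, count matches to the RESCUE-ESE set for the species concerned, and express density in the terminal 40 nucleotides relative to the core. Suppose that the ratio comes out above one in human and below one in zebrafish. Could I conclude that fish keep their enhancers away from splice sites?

Two things would differ between those ratios: the exons, and the predicted patterns used to search them. Whenever the search criteria change along with the material, a flaw in the criteria can produce what looks like a discovery about the material. I need evidence that doesn't pass through them.

Amino acid usage provides some. Its trends near boundaries are very similar in fish and mammals, which would be surprising if fish had reversed their arrangement. Meanwhile the zebrafish set is mostly C-rich and A-poor, and favours the very amino acids that its boundaries avoid. It would probably depress the ratio by itself. I could say that these hexamers are scarcer in flanks, but not that enhancers are. Nor could I call the hexamers false, since some might serve weak splice sites.

So I won't assume that the fish's own list is the right one, and I'll test before counting. I'll compare the composition of shared and species-specific motifs with coding sequence and verified enhancers. I'll regress amino acid frequencies on distance across codons 2 to 34, confirm that the two species agree in my genes, and rank-correlate the slopes with representation in each list.

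If the fish list gives a positive correlation, I'll test the human list and the 34 shared hexamers in its place, since neither is validated in fish. I'll claim a species difference only if it survives scanning both species with the common sets that pass.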